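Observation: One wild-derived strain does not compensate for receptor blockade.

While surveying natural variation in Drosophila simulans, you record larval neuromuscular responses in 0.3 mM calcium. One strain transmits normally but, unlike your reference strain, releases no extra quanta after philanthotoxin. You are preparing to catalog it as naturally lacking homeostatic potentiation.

Retest both strains at 1.5 mM calcium before assigning that label, because potentiation that seems wholly absent in low calcium can emerge at physiological levels. Keep magnesium steady and voltage-clamp treated and untreated muscles. If miniatures halve, full compensation doubles the ratio of mean evoked to mean miniature amplitude.

Also apply toxin at 0.3 mM and record directly after changing to 1.5 mM. Full compensation then suggests that the strain induces potentiation but needs more calcium to express it. Evidence for such recovery comes from one melanogaster pathway, so check each strain.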